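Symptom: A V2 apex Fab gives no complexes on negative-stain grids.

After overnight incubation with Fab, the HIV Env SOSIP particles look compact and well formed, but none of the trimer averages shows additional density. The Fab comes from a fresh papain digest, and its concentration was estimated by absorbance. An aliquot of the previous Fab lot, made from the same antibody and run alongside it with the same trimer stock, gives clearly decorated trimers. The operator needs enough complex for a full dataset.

Likely cause: The new Fab lot is inactive or contains less Fab than its absorbance suggests.

Empty trimers can also occur when a V2 antibody requires occluded-open Env. That explanation deserves attention when Fab appears only on protomers and neutralization improves without N156, and it can justify making an N156Q trimer. Here the previous lot decorates the very same antigen, so this antibody can reach its epitope. Keep the construct and troubleshoot the reagent in the ordinary way.

Remedy: Run both lots on reducing and nonreducing SDS-PAGE. Intact Fab should run near 45 to 50 kDa unreduced and near 25 kDa reduced. Look for smaller fragments from overdigestion, and check for leftover Fc, which inflates the apparent Fab concentration. Compare the lots for trimer binding by biolayer interferometry at equal nominal concentrations.

If the Fab is sound but dilute, correct the amount added. If it is damaged, repeat the digest with a short time course, stop the papain promptly and repurify. Confirm binding, then screen one grid before collecting the full dataset.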